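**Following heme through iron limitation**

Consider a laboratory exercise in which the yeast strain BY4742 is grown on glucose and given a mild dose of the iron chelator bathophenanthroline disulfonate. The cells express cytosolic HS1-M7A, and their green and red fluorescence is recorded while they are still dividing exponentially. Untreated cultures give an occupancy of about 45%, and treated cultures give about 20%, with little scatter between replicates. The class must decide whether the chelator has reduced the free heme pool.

A sensor can report a loss only if it holds some heme to begin with. For M7A, this is a concern in strains with functional Hap1, including W303. Their free heme is normally so low that M7A is often nearly empty, and decreases are better sought with the higher-affinity HS1.

BY4742 raises no such concern. It is an S288C derivative and inherits the transposon insertion that impairs HAP1. In this background M7A typically rests between 25% and 60%, and the untreated value lies comfortably within that range. Changing to HS1 would only cost sensitivity, because it would be almost fully bound.

The standard analysis therefore applies. Establish the empty ratio with heme-depleted BY4742 and the full ratio with permeabilized, hemin-saturated BY4742. Convert each eGFP/mKATE2 reading R to occupancy using (R − R_empty)/(R_full − R_empty), and compare the treatment difference with the variation among independent cultures.

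Here the fall of about 25 percentage points is well beyond the scatter, so the class can conclude that cytosolic free heme has decreased. Whether total heme has also fallen is a matter for a separate assay.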